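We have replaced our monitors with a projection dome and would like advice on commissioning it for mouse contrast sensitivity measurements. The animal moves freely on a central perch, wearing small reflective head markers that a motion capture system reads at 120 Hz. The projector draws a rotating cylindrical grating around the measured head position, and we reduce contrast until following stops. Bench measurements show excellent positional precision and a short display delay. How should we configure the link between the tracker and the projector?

The usual goal in virtual reality is minimum lag, but here a prompt correction can itself disturb the animal. Relocating the cylinder stretches the bars across part of the dome, plausibly just after the head has moved. The mouse may treat this as looming and dart back, which relocates the cylinder once more. Precise markers do not prevent this oscillation, and the interrupted following could pass for poor contrast sensitivity.

First, feed the projector a running mean of 80 head positions, preloaded with the first valid reading. At 120 Hz, this gives an intentional lag of about a third of a second. Grating rotation and the angles you score should skip this stage.

Then tune with mice on the perch, saving both head and cylinder trajectories. Increase the averaging time in small steps until you no longer see chains of shifts and darting. This matters more than the initial 80 samples, which is only an informed guess for a dome.

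Finally, divide typical head-to-center offset by the distance to the dome to estimate the fractional spatial frequency error. Keep one window for all contrasts and animals, and recheck behavior after any rendering or timing change.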